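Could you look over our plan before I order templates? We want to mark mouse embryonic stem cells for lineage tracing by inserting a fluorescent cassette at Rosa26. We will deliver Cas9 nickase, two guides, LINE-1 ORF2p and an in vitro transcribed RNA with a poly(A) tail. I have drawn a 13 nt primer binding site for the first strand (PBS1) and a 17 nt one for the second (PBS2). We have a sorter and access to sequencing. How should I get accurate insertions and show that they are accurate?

The most useful change is to lengthen your binding sites. ORF2p binds poly(A) preferentially and can extend mismatched primers, so the first genomic flap apparently can start on the tail even when PBS1 matches perfectly. This is not confined to T-rich flaps. Your draft could leave about half of the PBS1 junctions faulty while PBS2 is more than 95% clean, and sorting will not help because the faulty inserts still express.

1. Order the template with both sites near 30 nt. A reasonable hope is about 80% clean PBS1 reads with little change in insertion rate. Do not stretch them to 50 nt, where efficiency can fall.

2. Run independent transfections, record the insertion rate, and sequence the two junctions as separate amplicons from each.

3. Keep the abnormal products. Your gel slices and analysis windows must admit insertions of tens of bases and deletions of 40–80 bp, or accuracy will look better than it is.

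4. For each junction, divide the indel-free reads by all reads that pass quality filtering.

5. Align the most frequent faulty alleles against the full RNA, including everything beyond PBS1. A start on the tail brings in the segment between PBS1 and the tail, often with an A/T run or a duplicated PBS1. List deletions separately, since they may have another cause.

6. If tail-derived insertions are the main error, try a somewhat longer PBS1. If other errors persist, try different guides. Weigh both accuracy and insertion rate when choosing.

7. After any redesign, sequence both ends again, because payload deletions can appear beside PBS2 even with 30 nt sites. Finish with long reads spanning the entire insertion.

The length guidance rests on little evidence, from a human cell line, and accuracy varies by locus. Tail priming is itself an inference from junction sequences and the enzyme's biochemistry, so let your own Rosa26 reads settle the choice.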